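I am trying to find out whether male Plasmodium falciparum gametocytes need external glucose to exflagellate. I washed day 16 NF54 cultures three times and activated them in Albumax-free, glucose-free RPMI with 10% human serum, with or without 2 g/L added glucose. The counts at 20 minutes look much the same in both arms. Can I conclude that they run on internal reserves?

Not yet. Your serum supplies roughly 500 µM glucose, and exflagellation is half-maximal near 100 µM. Dropping serum entirely would make even the glucose-fed cells respond erratically.

Repeat with 0.1% human serum (10 µL per 10 mL) in every wash and activation medium, which contributes only about 5 µM glucose. Keep the washes brief and at 37°C. Expect full exflagellation with added glucose and none without. This level rests on one strain, so check across three cultures that your glucose arm matches a control containing glucose and 10% serum.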